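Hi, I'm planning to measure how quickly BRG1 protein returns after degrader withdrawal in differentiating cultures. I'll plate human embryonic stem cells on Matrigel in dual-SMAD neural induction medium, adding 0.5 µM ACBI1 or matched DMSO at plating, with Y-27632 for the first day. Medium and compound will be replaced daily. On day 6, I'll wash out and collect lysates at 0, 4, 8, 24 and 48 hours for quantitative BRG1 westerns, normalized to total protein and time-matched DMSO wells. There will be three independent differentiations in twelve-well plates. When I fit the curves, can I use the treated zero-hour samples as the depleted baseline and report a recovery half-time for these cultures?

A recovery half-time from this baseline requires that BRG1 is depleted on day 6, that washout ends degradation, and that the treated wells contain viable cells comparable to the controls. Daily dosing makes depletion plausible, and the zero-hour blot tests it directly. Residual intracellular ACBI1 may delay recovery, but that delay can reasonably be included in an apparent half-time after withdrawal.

How closely must the cells match the controls for this particular claim? Six days without BRG1 might influence differentiation, and if the aim were to identify its role in a fate decision, the timing of depletion relative to induction would need careful thought. Here the quantity sought is how quickly the protein returns in cultures given exactly this treatment. Any effect of the exposure on cell state is part of the condition being described, and changing the dosing would answer a different question.

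The design already supplies what the fit needs. Treated zero-hour lysates measure the starting level, including any residual BRG1. Total-protein normalization handles differences in yield, and serious cell loss would be evident at feeding and harvest. Time-matched DMSO wells track developmental changes over the two days, while three differentiations show how reproducible the curve is.

Go ahead as planned. Use the measured zero-hour signal as the depleted baseline, fit each differentiation separately, and report the time to half of the rise as the apparent recovery half-time after six days of ACBI1.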